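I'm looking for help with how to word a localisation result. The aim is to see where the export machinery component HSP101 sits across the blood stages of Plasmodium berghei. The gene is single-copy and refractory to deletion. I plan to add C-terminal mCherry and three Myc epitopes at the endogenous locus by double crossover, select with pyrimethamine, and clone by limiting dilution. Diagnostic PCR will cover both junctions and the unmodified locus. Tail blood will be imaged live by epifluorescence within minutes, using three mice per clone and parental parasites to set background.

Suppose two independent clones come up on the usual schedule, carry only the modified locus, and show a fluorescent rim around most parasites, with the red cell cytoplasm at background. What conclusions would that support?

The wording depends first on whether the tagged protein can stand for the normal one. mCherry and the epitopes add roughly 30 kDa to a protein that must assemble into a larger complex, so interference is conceivable. However, blood stages are haploid, the gene is single-copy and it cannot be deleted. Your clones have no unmodified locus, so they depend on the product of the tagged gene. If it were seriously impaired, you would expect no clones, delayed clones or retention of the wild-type gene. Two independent clones arriving on schedule show that it works well enough to sustain blood-stage growth, and any subtle fitness cost is unlikely to alter where it sits.

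A rim above parental background in freshly imaged live cells is the pattern expected for the parasitophorous vacuole, where the export machinery operates. Epifluorescence cannot separate the vacuolar space from the membranes on either side, so describe the location as the parasite periphery, and report the proportion of parasites with a rim at each stage you scored.

You could write: "Endogenously tagged HSP101 supported blood-stage growth in two independent clones. In live infected red cells, HSP101-mCherry-3xMyc localised to the periphery of most parasites, consistent with residence at the parasitophorous vacuole, and was not detected in the host cell cytoplasm."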